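Dear colleague,

A western blot from stretched mouse muscle can show strong growth signalling while protein synthesis stays flat. This happens in buffer with glucose and amino acids. In complete medium synthesis rises too, though nobody knows which ingredient matters.

Retinal pigment cells offer a similar surprise. Red light raises their nitric oxide signal when the buffer holds pyruvate, but has no detectable effect without fuel. In each case, conditions that sustain the cells conceal what they can do.

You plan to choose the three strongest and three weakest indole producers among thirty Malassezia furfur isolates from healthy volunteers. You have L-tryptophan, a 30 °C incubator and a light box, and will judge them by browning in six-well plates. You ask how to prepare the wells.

You will be inferring ability from output, which falls whenever some supporting ingredient runs short. Your agar is the bath, and browning is the response it might conceal. Your weakest three could simply be the fussiest eaters.

So avoid relying on Tween 80 agar, which can make capable strains look weak at up to 0.5 mg/ml tryptophan. Carbon and inorganic sulfur affect pigmentation along with nitrogen. Unlike muscle, your yeast should be denied other nitrogen supplements.

Per litre, use 15 g glucose, 1 g KH2PO4, 0.5 g each of KCl and MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Compare 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, and retest your palest isolates on peptone-free mDixon.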